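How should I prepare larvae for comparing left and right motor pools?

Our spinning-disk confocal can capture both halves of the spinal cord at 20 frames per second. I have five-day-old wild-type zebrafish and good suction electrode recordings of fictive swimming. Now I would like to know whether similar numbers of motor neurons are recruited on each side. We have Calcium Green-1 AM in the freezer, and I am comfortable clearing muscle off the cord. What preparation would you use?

The muscle you propose to clear contains the motor axons, and those are probably how this dye reaches motor neurons selectively. Clearing it could cut them, spoil your nerve recording and let dye into interneurons. Confocal sectioning would not tell you which cells were which. Those risks have not been quantified, but you need not take them, because skinning gives enough access.

1. Make a stock of 50 µg dye in 20 µL Pluronic F-127:DMSO (1:4), then add 980 µL Ringer's to reach about 40 µM.
2. Anesthetize with 0.02% tricaine and peel both flanks at midbody. Leave all the muscle in place.
3. Cover the muscle with dye for one hour, shielded from light. Give it the whole hour, since less may leave the cell bodies faint.
4. Rinse thoroughly, paralyze with 0.1 mM α-bungarotoxin and wash away the tricaine.
5. Put your electrode on an intermyotomal cleft and acquire images at 20 Hz.
6. Subtract background for each soma and compute (F − F0)/F0, taking F0 as the mean of about ten resting frames.
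7. Count cells exceeding 10% on each side, after checking that cutoff against the noise between swims.

Most motor neurons under the peeled area should fill, upwards of 80%, with little sensory labeling. Around a third of filled cells may be quiet in any one swim, though this varies widely, so silence need not mean bad loading.

The evidence for selectivity is slim and comes from Rhod-2, with Calcium Green assumed to behave alike. To verify it, load Rhod-2 AM identically in a motor neuron GFP line, where its red emission is separable. Count the share of GFP cells with dye and the share of dyed cells without GFP, which should be near 5%. Rhod-2 responds weakly here, so keep it for that check. If every cell's identity must be certain, use genetic labeling.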